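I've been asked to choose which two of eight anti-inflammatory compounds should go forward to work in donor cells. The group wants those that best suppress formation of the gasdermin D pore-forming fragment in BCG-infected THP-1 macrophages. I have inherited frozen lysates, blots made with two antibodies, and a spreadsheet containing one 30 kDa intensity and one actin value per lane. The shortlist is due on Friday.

Sorting this spreadsheet could promote the wrong compounds. Each intensity may combine two gasdermin D bands, of which only the upper is expected to match the pore-forming fragment. If they start out equal, a compound that eliminates just the relevant one will look only 50% effective, as will one that eliminates just its neighbor. Both antibodies could see both bands, so their agreement doesn't reassure me.

Support for this doublet is still slim, so I'll check our lysates. I need a reference from differentiated THP-1 cells given four hours of 100 ng/mL LPS and 30 minutes of 20 µM nigericin. It goes on each 12% Bis-Tris gel with treated, vehicle and matched uninfected samples, at 20 µg per lane. I'll run long, expose briefly, and spike reference into any sample whose alignment is doubtful.

Using only the co-migrating band, I'll rank by 1 − (treated band/actin)/(vehicle band/actin). Any other band gets its own column, marked unassigned. My shortlist will claim reduced cleavage, because protection from death needs a separate assay.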